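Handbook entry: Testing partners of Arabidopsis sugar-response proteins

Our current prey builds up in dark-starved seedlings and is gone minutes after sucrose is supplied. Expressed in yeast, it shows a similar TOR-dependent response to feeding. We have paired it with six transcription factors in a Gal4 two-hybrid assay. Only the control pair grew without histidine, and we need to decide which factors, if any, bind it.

1. Retest on selective agar containing 75 µM MG-132, 0.003% SDS and 0.5% DMSO. Feeding probably sends this prey to the proteasome, which MG-132 inhibits. SDS helps the drug enter.
2. Try this before rapamycin, because inhibiting TOR enough to protect the prey can prevent colonies.
3. Grow the usual reporter strain for three days at 30°C. Outgrowing a negative control can reveal binding missed on plates with only DMSO and SDS.
4. Immunoblot for prey accumulation before accepting negatives, because this dose has little validation. Confirm positives independently, because many proteins are stabilized.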